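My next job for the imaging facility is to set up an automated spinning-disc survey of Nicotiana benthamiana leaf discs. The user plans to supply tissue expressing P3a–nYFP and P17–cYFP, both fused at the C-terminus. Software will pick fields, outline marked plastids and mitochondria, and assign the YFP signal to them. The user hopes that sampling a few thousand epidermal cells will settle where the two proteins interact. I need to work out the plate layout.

Automatic field selection will keep us from favouring cells with overlap, but every cell would carry the same constructs. This pairing labels plastids alone, while its reciprocal labels mitochondria as well. Thousands of cells would just repeat the omission.

I should spend wells on configurations first. I need both pairings in neighbouring wells, then both again with P3a tagged N-terminally, since switching ends moves its homodimer between the endoplasmic reticulum and mitochondria. That means adding an ER marker. I also need negative controls and a dose range of P3a alone, fused to complete YFP at either terminus. For the split samples, I'll request equal strain ratios, an overall OD600 capped at 0.3, and fresh discs on the third day.

Once the images bear it out, my report can say, "With C-terminal tags, the complex was detected at mitochondria only when P3a carried cYFP." Calling either pattern the natural distribution would overreach. I'll ask for the extra constructs before scheduling the run, and have the software export each configuration separately.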